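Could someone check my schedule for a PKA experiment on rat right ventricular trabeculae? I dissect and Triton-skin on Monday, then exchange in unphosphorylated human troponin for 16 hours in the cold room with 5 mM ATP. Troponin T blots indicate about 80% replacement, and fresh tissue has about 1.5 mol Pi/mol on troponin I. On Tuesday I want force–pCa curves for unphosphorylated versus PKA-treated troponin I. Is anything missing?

Most people would trust dilution, calculate (1 − 0.8) × 1.5 = 0.3 mol Pi/mol, and perhaps exchange longer to lower it. You could actually be nearer 1, probably because kinases left in the muscle phosphorylate the new troponin in the cold room. That would hide part of your PKA shift. Inhibitors would still leave the native protein's phosphate in place.

Add a phosphatase step on Tuesday, after mounting. Make rigor buffer containing, in mM, 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT. Use three changes of it, then three of a version with 1 mM MnCl₂ replacing EGTA. Incubate in the latter with 3,000 units/mL lambda phosphatase for 60 minutes at room temperature. Follow with three ten-minute changes of relaxing solution, set sarcomere length and start recording.

Expect a shallower curve, roughly 0.1 pCa unit to the left, and judge PKA against that. Other myofilament proteins are dephosphorylated too and may contribute. The kinase explanation is unproven, so compare exchanged and treated trabeculae on Phos-tag blots, looking for less than 0.1 mol Pi/mol after treatment.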